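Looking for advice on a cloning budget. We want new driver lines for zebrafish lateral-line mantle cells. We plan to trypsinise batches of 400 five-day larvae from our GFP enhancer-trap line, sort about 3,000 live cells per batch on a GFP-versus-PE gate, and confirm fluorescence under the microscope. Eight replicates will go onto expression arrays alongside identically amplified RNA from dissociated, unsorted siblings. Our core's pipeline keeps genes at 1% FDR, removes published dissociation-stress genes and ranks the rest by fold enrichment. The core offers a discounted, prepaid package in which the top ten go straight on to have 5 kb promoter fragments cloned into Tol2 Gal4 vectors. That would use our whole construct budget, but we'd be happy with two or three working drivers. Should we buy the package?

Needing only two or three drivers from ten sounds comfortable, but the promoters will use up much of that margin. A 5 kb fragment can miss distant or intronic enhancers. If I assume one in three works, ten true mantle genes give you about a 90% chance of at least two drivers, while five give only about 54%. So it matters how many of the top ten really are mantle genes.

I'm not worried about statistical noise with eight replicates at 1% FDR. Amplification is matched, and trypsin effects are largely covered by the dissociated reference and the stress filter. The PE channel should exclude most autofluorescent pigment cells. Your yield of seven or eight cells per larva is plausible for a rare population, though it says little about purity.

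What about the ranking? Fold enrichment finds markers well when a pure population is compared with its neighbours. Your reference is a whole larva, so a gene scores highly by being present in the sort and nearly absent from the rest of the animal. A little stray skin or muscle won't matter, because those are abundant in the reference. But a rare cell type that sorts efficiently could score as highly as mantle cells, even as a minority of the tube.

Could such cells be there? Enhancer traps often label additional sites, mantle lines can include interneuromast cells, and tightly joined neuromast neighbours may travel as doublets. Seeing green cells under the microscope doesn't establish their identity, and anything that sorts consistently will pass the FDR threshold. I can't say your list will be contaminated, but nothing in the pipeline would reveal it before the money was spent. A large ratio over a near-zero reference can also belong to a gene too weakly expressed to make a useful driver.

I would decline the package, and I'm fairly confident of that, since it stakes your whole budget on genes whose expression you haven't seen. Run the arrays, do whole-mount in situs on the top twenty or so at five days, and clone those with strong, mantle-restricted signal, even if full price buys fewer constructs.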